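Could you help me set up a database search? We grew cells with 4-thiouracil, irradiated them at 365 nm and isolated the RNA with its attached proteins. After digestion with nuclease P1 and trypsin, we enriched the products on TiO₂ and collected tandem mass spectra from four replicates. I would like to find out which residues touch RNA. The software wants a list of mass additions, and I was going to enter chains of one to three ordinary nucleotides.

In samples prepared this way, the most frequent adduct can be one nucleotide carrying two phosphates, even though P1 leaves 5′-monophosphates. Your list could therefore miss the largest class of crosslinks without warning. Longer chains have different masses and will not recover it.

1. Enter 4-thio-UMP − H₂S + HPO₃ (C9H12N2O11P2, +385.9916 Da) and 4-thio-UMP − H₂S (C9H11N2O8P, +306.0253 Da). Both belong in even the shortest list.

2. Run a broader pilot. Include the monophosphate extended by C, U, A or G (+611.0666, +612.0506, +635.0778 and +651.0727 Da), and variants with extra HPO₃ (+79.9663 Da) or retained H₂S (+33.9877 Da). Keep the additions that match convincingly, because needless options increase false matches.

3. Make the adducts cleavable. Peptide fragments may keep the whole adduct, its phosphate-loss products, the base (+94.0167 Da) or nothing. Use the remnant set giving the most spectrum matches at 1% false discovery rate.

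4. Allow any residue to crosslink, with at least two missed cleavages. Expect most crosslinked peptides to contain a missed cleavage, including nearly all those linked at lysine or arginine.

5. Leave protein phosphorylation out of this search. However, a phosphopeptide with the monophosphate weighs exactly as much as the plain peptide with the diphosphate, so look for several fragments showing unphosphorylated serine, threonine and tyrosine.

6. Treat a parallel sample with lambda phosphatase, which dephosphorylates proteins but acts poorly on nucleotides. Verify in a separate search that ordinary phosphopeptides fall sharply. The diphosphate should persist, indicating that its extra phosphate is on the nucleotide. If it disappears too, suspect phosphopeptides. Individual sites still need fragment evidence.

The diphosphate may come from breakdown of crosslinked dinucleotides, but that is unproven, and evidence for its dominance is narrow. Count the adduct classes in your replicates, and do so again if you change the enzymes or enrichment.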